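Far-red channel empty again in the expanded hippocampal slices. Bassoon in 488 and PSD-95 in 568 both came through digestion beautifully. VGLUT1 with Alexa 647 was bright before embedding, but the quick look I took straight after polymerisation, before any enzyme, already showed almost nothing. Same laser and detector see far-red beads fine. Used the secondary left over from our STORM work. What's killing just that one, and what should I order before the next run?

The polymerisation is almost certainly destroying your Alexa 647. It is a cyanine dye, and the radicals generated by APS and TEMED attack it, while Alexa 488 and 568 largely survive. That matches a loss before any enzyme, so the age of the STORM secondary is unlikely to matter.

1. Order a highly cross-adsorbed secondary against your VGLUT1 host, conjugated to CF633. ATTO 647N also survives well, though it can be stickier. Avoid Cy5 and its relatives, including CF647 and DyLight 650.
2. Start at about 5 to 10 µg/ml and leave the rest of the protocol alone. Your existing laser should work, but CF633 emits at shorter wavelengths, so start detection near 645 to 650 nm.
3. Image one slice before and straight after gelation at the same settings. Expect some loss, but with puncta still clearly visible.

If it is still too dim, use a biotinylated secondary before anchoring, then add fluorescent streptavidin after digestion and thorough washing. Even Alexa 647 works that way, because it never meets the radicals.

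The dye in your current gels won't recover, but their Bassoon and PSD-95 data are still usable. You could wash one in PBS and repeat the VGLUT1 primary and secondary, two days each at 4 °C, since some epitopes or primary fragments can survive proteinase K. It may not work for VGLUT1, so check that any new puncta sit beside Bassoon.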